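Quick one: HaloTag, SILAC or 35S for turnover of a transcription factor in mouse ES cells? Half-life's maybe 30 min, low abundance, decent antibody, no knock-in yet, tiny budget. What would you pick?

I'd pick 35S pulse-chase with IP, provided your lab is already set up for isotope work. It uses your antibody, measures the endogenous protein and resolves a 30 minute half-life. SILAC would struggle with low abundance and such brief labeling, while HaloTag is worth the knock-in only if you want imaging or many follow-up experiments.

1. Check with a cold IP that the antibody depletes most of the factor. Include benzonase in a RIPA extraction to recover the chromatin-bound pool.
2. Start with about 10 million cells per point. Starve for 15 minutes in methionine/cysteine-free medium, keeping LIF or 2i and dialyzing any serum. Keep starvation brief, because ES cells are sensitive to it.
3. Pulse for 10 to 15 minutes at 0.2 to 0.5 mCi/mL, wash, and chase in warm medium with 2 mM each of cold methionine and cysteine.
4. Harvest at 0, 15, 30, 60 and 120 minutes, include an IgG control, and allow several days on a phosphor screen.

If you lack an isotope setup or the band is too faint, use a cycloheximide chase at 50 to 100 µg/mL and blot the same time points. It's the cheapest option and a useful pilot, although blocking translation can itself alter turnover.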